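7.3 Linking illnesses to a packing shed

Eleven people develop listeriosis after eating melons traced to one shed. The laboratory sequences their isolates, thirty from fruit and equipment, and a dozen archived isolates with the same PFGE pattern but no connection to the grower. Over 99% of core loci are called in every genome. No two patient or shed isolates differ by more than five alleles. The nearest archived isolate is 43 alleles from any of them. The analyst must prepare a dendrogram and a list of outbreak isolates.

The ordinary allele cutoff and a UPGMA dendrogram are suitable for these data.

Both become unreliable when a lineage has reached several unconnected producers and has changed very little along the way. An unrelated isolate may then be fewer alleles from some outbreak isolates than those are from other true members. A cutoff admits it, and UPGMA, which assumes equal evolutionary rates, may attach it before a divergent member. The analyst then needs to read membership from the clades of a rooted neighbor-joining tree, using assembly-based calls alone or combined with assembly-free calls.

In the melon investigation, however, the closest outsider is 43 alleles away, more than eight times the greatest internal distance. The profiles are nearly complete, so missing calls are an unlikely explanation for the tight cluster. The work can proceed in five steps.

First, tabulate the allele differences for each pair, skipping any locus that is missing from either isolate.

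Second, group the isolates at the usual threshold of seven alleles. All 41 patient and shed isolates qualify, and none of the archived isolates comes near.

Third, construct the dendrogram. UPGMA joins the closest pair, recalculates average distances between groups, and repeats. Since every internal distance is smaller than every distance to an outsider, it must complete the outbreak group before attaching an archived isolate.

Fourth, confirm the grouping with whole-genome MLST or whole-genome SNPs, as for any outbreak. Extending the existing allele calls to the whole-genome scheme is sufficient.

Finally, present the membership list with the exposure and traceback records. State both the internal range and the distance to the nearest excluded isolate, so that readers can see why a simple threshold was adequate. Repeat that comparison if further isolates arrive.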